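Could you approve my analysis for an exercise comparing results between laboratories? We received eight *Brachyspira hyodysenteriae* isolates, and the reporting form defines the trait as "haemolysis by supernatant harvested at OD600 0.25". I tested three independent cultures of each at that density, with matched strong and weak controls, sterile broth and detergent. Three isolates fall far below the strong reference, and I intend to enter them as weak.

Go ahead with those entries. A second, denser harvest is needed when "weak" describes an isolate's overall capacity, because some strains lag at OD600 0.25 and catch up near 0.55. Your form defines the trait at 0.25, so later activity cannot change the answer, and you have measured exactly what was requested. Compare percentage lysis with the matched reference as usual, correct for multiple comparisons, and confirm that the gaps clearly exceed the variation in your controls. Then submit the three as weak under the stated condition.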